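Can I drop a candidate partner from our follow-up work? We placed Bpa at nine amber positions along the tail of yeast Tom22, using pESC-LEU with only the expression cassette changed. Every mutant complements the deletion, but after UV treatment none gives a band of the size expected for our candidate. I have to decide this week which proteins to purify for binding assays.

Dropping it now could discard a real partner, because your protein may contain little Bpa despite complementing. pESC-LEU carries a leucine tRNA gene, beginning 463 nucleotides upstream of LEU2's start codon, reported to sharply lower incorporation.

Delete its HpaI–SfoI segment, provided neither enzyme cuts elsewhere, and religate. Verify the junction and leucine-free growth, then rebuild your mutants. The effect hasn't been quantified, so compare one mutant in both backbones. Keep your candidate listed until you have repeated the scan with a known contact giving a band dependent on both Bpa and light.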